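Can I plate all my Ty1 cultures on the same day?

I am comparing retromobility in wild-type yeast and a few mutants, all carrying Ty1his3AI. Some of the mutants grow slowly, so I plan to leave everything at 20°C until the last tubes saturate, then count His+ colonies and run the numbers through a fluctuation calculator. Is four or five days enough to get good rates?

Best answer: Give each strain its own, earlier harvest. Although insertions are heritable, His+ frequency is not a running total of events. By early stationary phase, apparent rates can be roughly sixfold below mid-exponential values. Saturating everything need not cancel this, because differences between growing cultures can vanish in stationary ones.

Grow starters at 30°C, seed independent cultures at about 5,000 cells/mL, and incubate at 20°C. Harvest each at a density that pilot curves show is clearly exponential, such as 10⁷ cells/mL. Check that doublings match, using g = log2(final viable density / initial viable density). That will be about eleven, or roughly two days for wild type.

Plate immediately on histidine-free and rich media. Skip any overnight recovery, since the His+ fraction drops with doublings even at 30°C. Divide His+ counts by viable counts, correcting for dilution, and label your calculator's estimates as apparent rates, stating phase and g.

The bias may differ in your background, so repeat key comparisons at a second density.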